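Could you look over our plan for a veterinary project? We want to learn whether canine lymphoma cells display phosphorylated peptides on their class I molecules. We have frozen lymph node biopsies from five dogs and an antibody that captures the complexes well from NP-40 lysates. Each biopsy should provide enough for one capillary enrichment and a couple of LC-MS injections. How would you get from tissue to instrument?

Most people would desalt on C18, but it can let polar peptides escape while delivering NP-40 and other ion-suppressing polymers into your sample. I would clean these eluates by hydrophilic interaction chromatography (HILIC).

1. Supplement the lysis buffer with 2 mM MgCl₂ and 100 U/mL Benzonase, omitting EDTA. Lymph nodes are rich in DNA, which clogs capillaries.

2. Condition a rinsed 10 µL polyhydroxyethyl aspartamide tip with 20 mM ammonium formate (pH 3) in 90% acetonitrile.

3. Redissolve each dried eluate in 10 µL of 200 mM ammonium formate, followed by 90 µL acetonitrile. Apply it, wash with 100 µL conditioning solvent, and collect two 100 µL elutions in 50% acetonitrile/0.2% acetic acid.

4. Remove all water by drying from methanol. Under a fume hood, add 80 µL anhydrous 3 M methanolic HCl, wait 15 minutes, dry, and repeat. Extra time encourages byproducts.

5. Enrich the esters on Fe-NTA.

This advice rests on sparse evidence from human material, so check both cleanups on spare canine eluate spiked with phosphopeptide standards.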